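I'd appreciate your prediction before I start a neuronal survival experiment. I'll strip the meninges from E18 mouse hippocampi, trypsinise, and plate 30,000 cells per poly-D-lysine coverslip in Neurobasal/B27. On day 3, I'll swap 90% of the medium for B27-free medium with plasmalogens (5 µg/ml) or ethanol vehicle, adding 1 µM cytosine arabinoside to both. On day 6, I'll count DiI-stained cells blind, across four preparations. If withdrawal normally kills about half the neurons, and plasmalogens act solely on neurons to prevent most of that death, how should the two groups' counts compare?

The plasmalogen coverslips should have clearly higher counts, approaching twice those with vehicle. For every 100 neurons present at withdrawal, about 50 would remain with ethanol and roughly 80–95 with plasmalogens, giving an estimated ratio of 1.6–1.9.

DiI labels membranes regardless of cell type, so any glia will be counted too. They would add a similar number to both groups and shrink the ratio, but they would need to be a large share of the culture to hide the rescue. That is unlikely here. E18 hippocampus yields mostly neurons, stripping the meninges removes the main source of fibroblasts, serum-free Neurobasal/B27 limits glial growth, and cytosine arabinoside suppresses dividing cells from day 3. Even with ten glia per 100 starting neurons, a comparison of 90 against 50 becomes 100 against 60, which only lowers the ratio from 1.8 to about 1.7.

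Counting intact cell bodies and comparing treatments within each of your four preparations, you should see roughly 60–90% more cells with plasmalogens.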